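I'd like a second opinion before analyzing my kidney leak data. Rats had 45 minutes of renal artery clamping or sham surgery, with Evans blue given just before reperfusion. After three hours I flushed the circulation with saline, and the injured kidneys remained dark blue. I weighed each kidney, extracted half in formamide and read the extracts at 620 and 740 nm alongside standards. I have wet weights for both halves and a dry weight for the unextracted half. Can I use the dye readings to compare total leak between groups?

Go ahead and compare the groups by dye content. Evans blue can mislead when someone looks for it by brightfield in thin paraffin sections, where leaked dye may be invisible and albumin immunostaining is needed to locate the protein. You measured dye extracted from bulk tissue, so that problem does not arise.

Correct for heme pigments with your usual 740 nm correction, treating blanks, standards and samples alike. Read concentrations from the standard curve, diluting and rereading any extract above its linear range. Multiply concentration by extract volume and any dilution factor to obtain micrograms of dye.

Next, estimate the extracted half's dry weight by multiplying its wet weight by the other half's dry-to-wet ratio. Report micrograms per gram of dry tissue, since edema inflates wet weight. Compare clamped and sham groups with one value per rat, and give the difference with its confidence interval.

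As with any extraction assay, blood left in vessels contributes dye, so confirm that dosing and flushing were consistent and describe both in your methods.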